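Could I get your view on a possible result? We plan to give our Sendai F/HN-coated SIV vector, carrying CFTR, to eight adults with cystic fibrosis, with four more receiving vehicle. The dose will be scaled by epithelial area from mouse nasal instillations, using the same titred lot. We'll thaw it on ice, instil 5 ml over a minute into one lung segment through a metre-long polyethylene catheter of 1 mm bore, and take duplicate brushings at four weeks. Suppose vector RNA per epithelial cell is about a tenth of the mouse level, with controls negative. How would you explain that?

I'd start with what scaling by area assumes. The reference is mouse nose, a small, accessible surface with a thin mucus layer, where the liquid sits directly on the cells later sampled. Carrying that dose across assumes that similar amounts of active vector reach each cell, stay as long, and enter and express as readily.

My first thought is that the catheter could damage or retain an enveloped vector. But 5 ml per minute through a 1 mm bore gives laminar flow, with wall shear of roughly 850 per second and stress of about 1 pascal for ten seconds. That is comparable to blood flow and very gentle for such small particles. The roughly 30 square centimetres of wall should adsorb little of a concentrated dose, and even an unflushed lumen holds only 0.8 ml, or 16%. I need a 90% loss, so the device is a poor explanation.

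The tissue departs much further from the model. Cystic fibrosis airways carry thick, adherent mucus whose sialylated mucins can bind HN before it reaches cells. A 5 ml bolus also drains distally or is coughed away, so the brushed bronchus may get only brief contact. Beyond that, Sendai is naturally a rodent virus, and receptor availability, innate restriction, promoter activity and turnover of inflamed epithelium need not match the mouse. A few modest penalties multiply easily to tenfold.

I would therefore read the result as real gene transfer that is less efficient in human cystic fibrosis airway than in mouse nose, most likely through mucus and short contact, with species differences contributing. RNA alone cannot apportion these. Vector DNA in the same brushings would help: proportionately low DNA would indicate poor entry or loss of transduced cells, whereas mouse-like DNA would indicate weaker expression per copy.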